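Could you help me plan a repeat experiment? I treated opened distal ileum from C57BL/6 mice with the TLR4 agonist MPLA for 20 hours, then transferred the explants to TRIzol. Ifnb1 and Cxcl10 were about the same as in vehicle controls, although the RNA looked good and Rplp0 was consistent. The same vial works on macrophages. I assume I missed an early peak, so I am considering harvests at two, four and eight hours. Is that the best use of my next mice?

Repeat the 20-hour harvest first, and this time extract RNA from the material in the medium. By that hour explants have shed villi, with their epithelium and immune cells, and these can show induction when the remaining tissue shows none. Your RNA quality and Rplp0 cannot exclude this, since the wall alone accounts for both.

1. Match the explants. Cut 1-cm segments and record which carry a Peyer's patch. Give every mouse an MPLA and vehicle pair of each type, since villi from segments with patches can give the larger response.
2. Keep all the liquid. With the plate on ice, take out each explant and rinse it gently in cold PBS. Draw off the medium through a wide-bore tip, wash the well, and combine medium, rinse and wash.
3. Recover the villi. Spin at roughly 500 × g for five minutes at 4 °C. Reserve the supernatant for protein measurements and add TRIzol to the pellet immediately.
4. Homogenize the explant in its own tube. Recombining the two could bury a villus response under baseline transcripts from the wall.
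5. Analyze each fraction and segment type individually. Use ΔCq = Cq(target) − Cq(Rplp0), followed by fold change = 2^−(MPLA ΔCq − vehicle ΔCq), with each mouse as one replicate.

Those centrifuge settings have not been validated, so inspect your first pellets for villi under a microscope and extend the spin if the supernatant still holds fragments. Check that MPLA and vehicle pellets have comparable RNA yield and integrity, because treatment might alter how much detaches or survives.

Support for this explanation is limited, and MPLA may behave differently from other agonists, so assay all fractions. TLR4 staining will not choose one for you, as receptor-rich tissue can fail to respond. If the pellets are flat too, reconfirm the vial's activity and run your time course.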